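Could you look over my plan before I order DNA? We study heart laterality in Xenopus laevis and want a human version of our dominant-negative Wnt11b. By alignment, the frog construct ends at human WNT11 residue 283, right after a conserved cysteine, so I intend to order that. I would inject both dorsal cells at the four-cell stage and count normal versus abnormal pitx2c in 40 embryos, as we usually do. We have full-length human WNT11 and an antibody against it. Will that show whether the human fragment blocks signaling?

Order several endpoints together, because that matters more than anything else here. The 283-residue protein tends to accumulate poorly and inhibit weakly, despite its cysteine. Ending at 271 gives roughly wild-type abundance and stronger inhibition. The same shortening weakens frog Wnt11b, so neither alignment nor length can choose for you.

1. Build stops after 271 and 283, plus neighbors if affordable. Favor 271. Put each stop directly after native sequence, with no terminal tag or vector-derived tail, since extra residues can largely abolish activity.

2. Inject equal mRNA doses dorsally into siblings. Include full-length WNT11 and your frog inhibitor, and keep some embryos uninjected.

3. Confirm that your antibody's epitope lies within every human construct, then run a western blot. Calculate relative abundance as (fragment band / its loading control) / (full-length band / its loading control). A low value warns of weak activity, although it does not prove degradation or measure secretion. Non-reducing gels can check dimerization, but weak inhibitors dimerize too.

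4. Record pitx2c as left, right, bilateral or absent. Inhibition increases absent expression, while excess active ligand mainly gives bilateral expression. Your abnormal category would merge them. Gastrulation defects and reduced β-catenin reporter activity cannot separate them either. Choose the fragment that accumulates well and shifts embryos toward absent.

5. Check that candidate for reduced nodal1 in the left-right organizer. Inject plasmid here, since its later, lower expression helps preserve the tissue. Even 271 may be weaker than the frog reagent this way. Rescue with wild-type ligand would support specificity.

6. Calculate embryo numbers from each construct's pilot rates instead of assuming 40 will do. Expect 283 to need more than the frog reagent, though there is no dependable conversion factor.

Very few endpoints have been examined, so 271 is only the better tested choice. Your neighboring stops will show whether something nearby does better.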